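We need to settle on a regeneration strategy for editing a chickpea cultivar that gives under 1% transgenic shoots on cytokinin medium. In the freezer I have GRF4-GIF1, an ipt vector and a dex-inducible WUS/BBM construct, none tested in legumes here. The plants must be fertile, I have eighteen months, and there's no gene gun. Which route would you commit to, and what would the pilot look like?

I'd commit to GRF4-GIF1, since it works with cytokinin medium and generally gives fertile plants, although chickpea remains a gamble. Constitutive ipt shoots root poorly, and leaky WUS/BBM risks sterility.

1. Check that your fusion has a dicot promoter, preferably driving dicot genes.
2. Infect wounded embryonic axes with Agrobacterium EHA105 at OD600 0.6 with 100 µM acetosyringone, and cocultivate for three days.
3. Compare GRF4-GIF1 plus reporter against reporter alone, using three runs of 100 explants each. Add a smaller WUS/BBM arm, given 10 µM dex for two weeks.
4. Count independent transgenic shoots at ten weeks, aiming for 3%.

Start editing by month four to leave time for T1 seed, switching to WUS/BBM only if it clearly wins. Practise micrografting meanwhile, because rooting loses many chickpea shoots.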